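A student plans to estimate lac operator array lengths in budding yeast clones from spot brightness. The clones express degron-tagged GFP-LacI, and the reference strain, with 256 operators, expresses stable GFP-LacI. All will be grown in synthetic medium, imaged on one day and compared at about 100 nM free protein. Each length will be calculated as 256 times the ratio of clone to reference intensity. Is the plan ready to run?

Model answer: The calculation uses bound protein to count sites, which requires sample and standard to fill the same fraction of them. Yet their probes differ in stability. Whenever a probe can be degraded in place, it is lost through both dissociation and destruction. Its apparent Kd rises by the factor 1 + kdeg/koff, which is large if degradation is fast relative to release.

Here the short-lived probe is in the clones and the long-lived one is in the standard. Under these conditions, the degron fusion gives spots roughly 15 times dimmer. Removal of bound LacI is the probable reason, although direct interference is not excluded, and incomplete GFP maturation accounts for little of it. An intact array could be reported as having fewer than twenty operators, and good clones would be discarded.

The plan is not ready, because matching free concentration does not match occupancy between these proteins. A correction calculated from half-life would be unreliable. The student should give every strain the same stable fusion and obtain low background with a weak promoter. For each strain, spot intensity should be measured across a range of expression to find its plateau. After confirming on known arrays that plateau intensity scales with operator number, the student can calculate lengths from the plateau ratios.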